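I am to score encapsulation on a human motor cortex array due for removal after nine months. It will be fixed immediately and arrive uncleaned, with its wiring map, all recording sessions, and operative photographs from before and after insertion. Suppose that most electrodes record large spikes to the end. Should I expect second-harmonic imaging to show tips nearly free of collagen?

Decay in transit would be most people's concern, but immediate fixation takes care of it.

I'm less comfortable treating a marker and a tissue as interchangeable. Whenever something else bears the marker, the target gets overcounted and inherits the other's properties. In mouse marrow cultures, precursors share dendritic cell surface markers, making the sorted cells seem better at antigen uptake than they are.

What else bears collagen here? The pia does, and it can peel away with the array and end up over the tips. So I can't predict clean tips from good recordings. I might see extensive coverage and wrongly announce that electrodes record well through scar. How often this happens is unknown.

Masking vessels would leave the membrane between them, so I'll use them to identify it. I'll tile the whole array, trace vessels from the tip side, and mirror them onto the pre-insertion photograph with the electrode grid in place. Matching paths would indicate native pia, without excluding some scar. Large late spikes on those particular electrodes would then favour displacement at removal over tips that never penetrated. I'll record that coverage as pial and withhold it from the fibrosis score.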